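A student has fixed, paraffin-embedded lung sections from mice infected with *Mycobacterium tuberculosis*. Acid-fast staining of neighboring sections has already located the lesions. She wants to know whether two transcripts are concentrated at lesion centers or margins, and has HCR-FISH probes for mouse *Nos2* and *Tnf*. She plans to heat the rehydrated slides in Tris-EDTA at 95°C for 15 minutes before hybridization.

**When would heat alone fall short?** It can miss scarce mRNA inside mycobacteria, whose capsule and mycolic acids restrict probe entry. Such targets call for dismantling the envelope from the outside in before heating.

**Does that barrier cover her targets?** No. Both are mouse transcripts, so her probes need not enter a bacillus.

**How should she proceed?** She should use heat retrieval as planned. Because experience with pretreatments is mixed across laboratories, she should confirm hers with a mouse housekeeping transcript and a no-probe control, then compare centers with margins.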